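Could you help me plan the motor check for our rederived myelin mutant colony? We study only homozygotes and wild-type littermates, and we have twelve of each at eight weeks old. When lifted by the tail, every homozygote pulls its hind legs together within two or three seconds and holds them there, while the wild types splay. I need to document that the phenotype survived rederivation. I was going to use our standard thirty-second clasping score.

Your standard score will do the job. Brief tests mislead when impairment is mild, because those mice can stay spread for a minute or two and close later. In that situation, you would film six continuous minutes and measure hindlimb angles at 1–2 and 4–5 minutes before accepting a negative. Your homozygotes close within seconds, so longer suspension would add stress without improving detection.

Film each mouse for thirty seconds with its abdomen facing the camera, mixing the testing order and keeping the handling consistent. Stop if an animal is distressed. Ask someone unaware of genotype to apply the scale you used before rederivation, and record one score per mouse. Report how many clasp in each group, and compare those proportions with Fisher's exact test.

Give the age and test length, and describe unaffected littermates as showing "no clasping within 30 seconds". Clasping alone does not identify its cause, so add rotarod and nerve conduction if you also want to claim that the underlying neuropathy is unchanged.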